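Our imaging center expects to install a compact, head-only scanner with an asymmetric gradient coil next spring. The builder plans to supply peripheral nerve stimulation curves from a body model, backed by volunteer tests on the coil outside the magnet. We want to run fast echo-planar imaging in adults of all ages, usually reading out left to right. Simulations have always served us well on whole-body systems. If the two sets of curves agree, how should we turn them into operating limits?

Use them for planning, but measure the left-right (x) limit in the installed scanner.

On the Impulse asymmetric head gradient at 7T, x stimulates the nose and forehead at much lower amplitudes than bench tests and simulations suggest. It is about 40% below the bench value at a 300 µs rise time, while y and z roughly agree. It is unproven whether other head coils do this, but success with whole-body simulations doesn't clear yours. With ethics approval, I would start as follows.

1. Fit the real RF coil at deepest insertion. Check the glabella against isocenter on localizer images, and record each person's axial offset.

2. Make a quick comparison on x at 300 µs. Retest a few people with measurable bench thresholds, if available, and add a few young adults. Test at verified isocenter and 2 cm footward.

3. Recruit a main group spanning the ages you will scan. On the Impulse, older people have higher thresholds, and individuals vary more than twofold.

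4. Play bipolar trapezoid trains at several rise times between 0.1 and 0.5 ms. Raise the amplitude in 20 mT/m steps to first sensation, then refine in 2 mT/m steps.

5. At each rise time, fit a logistic regression of sensation on amplitude, age and axial offset. Keep people who feel nothing at the hardware limit, since dropping them biases the threshold downward.

6. Read the limit from the fit at the deepest position you will use, remembering that half of people feel stimulation at the median.

If x restricts your readout, try placing the head 2 cm footward. On the Impulse this adds about 40 mT/m and costs some lower-brain resolution even after distortion correction. Step 2 gives a first estimate of your own gain.

Don't count on age and position corrections to make the builder's curves reliable. Book the volunteer sessions as part of commissioning, and enter the x limit that they support.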